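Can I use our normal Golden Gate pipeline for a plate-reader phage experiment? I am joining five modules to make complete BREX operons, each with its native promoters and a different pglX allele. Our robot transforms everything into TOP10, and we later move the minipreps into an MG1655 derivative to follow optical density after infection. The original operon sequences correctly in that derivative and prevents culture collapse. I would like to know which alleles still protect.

Change one step: have the robot transform the assemblies straight into your MG1655 derivative. An expressed defence operon may harm a cloning strain, so the colonies you recover can be those with broken copies, whatever the assembly chemistry. Transferring them later preserves the damage, and a collapsing culture would wrongly condemn the allele.

Sequence entire plasmids from several colonies before collecting curves. Evidence for this host effect is limited, and TOP10 may be fine. You can check by assembling wild type into both strains and comparing the fractions of intact, protective clones.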